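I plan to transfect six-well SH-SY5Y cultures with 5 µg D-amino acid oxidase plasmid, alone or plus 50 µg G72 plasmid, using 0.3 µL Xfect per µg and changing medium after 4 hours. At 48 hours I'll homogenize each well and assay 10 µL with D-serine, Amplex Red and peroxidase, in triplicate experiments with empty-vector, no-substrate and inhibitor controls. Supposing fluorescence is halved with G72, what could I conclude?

If I wrongly concluded that G72 inhibits the oxidase, where would I have slipped? I'd look at the transfection. One well gets 5 µg DNA and 1.5 µL Xfect, while the other gets 55 µg and 16.5 µL. That is elevenfold more cationic complex, far above a normal six-well dose. Even four hours could plausibly kill or detach half the SH-SY5Y cells, and a fixed 10 µL of homogenate would turn that directly into half the fluorescence.

Excess plasmid could also reduce oxidase expression in survivors by competing for delivery and expression machinery. That could reach twofold as well, and normalising to total protein wouldn't fix it.

Would my controls notice? No-substrate and inhibitor wells show only that the signal comes from the oxidase. Empty vector helps only if 50 µg accompanies the oxidase plasmid.

So I could conclude that those wells contain less activity, but not that G72 inhibits the enzyme. Fewer cells and less oxidase are the likelier explanation. I'd hold total DNA constant at about 5 to 7.5 µg using filler vector, match the Xfect, check viability, and express activity relative to oxidase protein measured by immunoblot.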